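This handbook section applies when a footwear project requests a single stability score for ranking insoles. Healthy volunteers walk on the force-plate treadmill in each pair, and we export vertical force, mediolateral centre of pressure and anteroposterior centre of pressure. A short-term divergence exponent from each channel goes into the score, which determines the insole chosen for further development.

Rankings built on one shared window combine unlike quantities. Divergence rises rapidly for roughly 0.5–0.75 stride in vertical force, 1.5–2 mediolaterally and longer anteroposteriorly, which waveform period does not predict.

1. Plot mean log separation, y, until it flattens, because these timings are only visual estimates.
2. Fit between the first crossings of 10% and 90% of the climb from y(0) to max(y), so slopes cover corresponding portions.
3. Inspect overlays, because a dominant slow climb makes this rule unsuitable.
4. Shift the thresholds and rerank, because better reliability is unproven.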